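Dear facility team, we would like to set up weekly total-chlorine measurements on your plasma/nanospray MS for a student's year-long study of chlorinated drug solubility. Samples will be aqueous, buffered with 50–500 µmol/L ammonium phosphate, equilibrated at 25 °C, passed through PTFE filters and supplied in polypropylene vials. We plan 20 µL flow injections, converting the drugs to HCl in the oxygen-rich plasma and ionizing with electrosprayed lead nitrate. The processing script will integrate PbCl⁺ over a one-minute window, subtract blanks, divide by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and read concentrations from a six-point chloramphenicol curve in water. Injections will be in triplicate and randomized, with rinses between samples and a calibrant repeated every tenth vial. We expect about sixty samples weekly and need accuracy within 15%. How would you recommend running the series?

Reading these samples against chloramphenicol in water assumes that chlorine gives the same normalized response regardless of what accompanies it into the plasma.

Differences between drugs should matter little, because the oxygen-rich plasma breaks them down to a common product. Randomization, rinses and the recurring calibrant address ordinary drift and carryover. Background chloride is handled by the blanks, although any drug supplied as a hydrochloride will need its counterion considered when total chlorine is converted to solubility. Adsorption to PTFE or polypropylene can affect very dilute hydrophobic drugs, but nothing stated suggests a general problem.

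The buffer deserves more attention. Its ammonium is unlikely to matter beside the nitrogen chemistry already present, but phosphate should emerge as phosphoric acid and related species. With flow injection, these reach the ionization region together with the HCl. They can react with the lead reagent ions to form lead phosphate ions, and may also displace chloride from PbCl⁺. At up to 500 µmol/L, phosphate could greatly exceed a poorly soluble drug.

Dividing by the three reagent ions would compensate if their signals and PbCl⁺ fell in proportion. That is plausible for spray fluctuations, but it is not assured for chemical competition, since each ion reacts differently. Blank subtraction cannot correct a change in sensitivity. The water calibrants could therefore pass all year, with tight triplicates, while samples carried a bias that varied with buffer strength and resembled a real solubility effect.

I consider phosphate bias a credible threat to the 15% target, although its size cannot be predicted confidently. I would run the series as proposed with one precaution, which is to validate the calibration in buffer first. Compare chloramphenicol curves in water and in 50, 150 and 500 µmol/L phosphate using the actual script. If recoveries agree within roughly 5%, keep the water curve. Otherwise, bring samples, blanks, standards and the recurring calibrant to one common phosphate concentration after filtration, and confirm that sensitivity remains adequate for the least soluble drug.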